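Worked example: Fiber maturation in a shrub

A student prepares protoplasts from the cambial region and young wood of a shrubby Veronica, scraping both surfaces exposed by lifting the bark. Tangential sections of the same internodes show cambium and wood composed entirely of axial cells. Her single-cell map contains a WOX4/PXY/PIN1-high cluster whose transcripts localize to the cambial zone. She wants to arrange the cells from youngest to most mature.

Start the trajectory at the marker-rich cluster. That choice becomes risky when a debarked sample has lost its initials but retains ray parenchyma, which can carry the same transcripts and pass for the origin. Even then, not every laboratory finds a reversal.

Here the sections contain only axial cells, so there are no rays to mistake for progenitors, and no ray reference is needed. The student should compute pseudotime normally and verify that meristem expression gives way to secondary-wall expression as the cells approach the fiber endpoint.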